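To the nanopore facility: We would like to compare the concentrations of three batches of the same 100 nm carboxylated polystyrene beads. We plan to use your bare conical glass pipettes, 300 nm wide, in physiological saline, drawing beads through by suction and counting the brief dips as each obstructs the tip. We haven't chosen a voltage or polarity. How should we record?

Reply: A tapered pore can behave differently in its two directions, so it is worth asking whether competing effects could erase the signal in one. That happens with aptamer linings, where binding alters the layer's charge density and probably its ion permeability. These roughly cancel on the high-current branch, so we read those sensors on the low one.

It takes a switching layer to do that, however. Your glass is bare, and your dips come from beads displacing electrolyte, which works at either polarity.

Use whichever polarity gives the larger steady current, starting around 0.3 V. Keep the pipette, voltage and suction the same across batches, and compare dips per minute.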